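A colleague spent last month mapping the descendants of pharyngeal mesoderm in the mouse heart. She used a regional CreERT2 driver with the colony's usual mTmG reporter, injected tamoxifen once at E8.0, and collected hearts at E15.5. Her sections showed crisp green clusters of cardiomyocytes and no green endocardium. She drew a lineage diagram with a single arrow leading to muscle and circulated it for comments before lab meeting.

Accepting this diagram could erase a real endocardial branch. Crisp clusters show that recombined cells are visible, but not how many progenitors escaped labeling. Following one injection, even reporters sharing the Rosa26 locus can differ more than tenfold in yield.

She should cross the driver to mice carrying both R26R-EYFP and mTmG, then compare single-reporter siblings across several litters. Flow cytometry will give the labeled percentage of live cells, and anti-GFP sections will give endocardium's share of the label. The diagram should follow the more efficient reporter, with unlabeled branches marked "not detected."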